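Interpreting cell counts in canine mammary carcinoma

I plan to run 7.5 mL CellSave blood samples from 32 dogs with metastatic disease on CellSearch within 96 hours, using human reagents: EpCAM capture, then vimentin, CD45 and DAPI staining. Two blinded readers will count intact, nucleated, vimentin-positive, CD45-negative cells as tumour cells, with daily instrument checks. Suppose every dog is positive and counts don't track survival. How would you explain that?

Let's draw what a normal dog leukocyte looks like to this instrument. It is intact, nucleated and vimentin-positive, because white cells normally express vimentin and the protein is well conserved. So only CD45 separates it from our tumour cells. But the extracellular part of CD45 differs substantially between species, and we should expect the human reagent to miss it. Our leukocyte now meets every criterion.

Would enough reach the cartridge to matter? We start with tens of millions, and EpCAM enrichment commonly carries over hundreds to thousands nonspecifically, even in human blood. True tumour cells are usually far fewer. Blinded readers and instrument checks cannot repair that labelling error.

We might also capture canine tumour cells poorly with human anti-EpCAM. That would weaken any survival association, but cannot itself explain universal positivity.

So we are most likely counting leukocytes, and the result says little about whether tumour cells predict survival. Before enrolling, we should run healthy dog blood, which I expect to score positive too, and test the CD45 reagent on canine leukocytes. Then we substitute a canine-validated CD45 antibody, add cytokeratin, and confirm recovery of spiked canine mammary carcinoma cells after CellSave storage.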